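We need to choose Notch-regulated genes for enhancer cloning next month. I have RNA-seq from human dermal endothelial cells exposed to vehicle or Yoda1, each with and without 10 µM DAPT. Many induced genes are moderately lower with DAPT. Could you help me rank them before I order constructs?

Hold the order, because that list may include genes that merely follow calcium. DAPT can weaken Yoda1-driven entry by around 30%, although this is uncertain for dermal cells.

Retest candidates with 5 µM GI254023X, which inhibits ADAM10, and confirm that Notch1 cleavage is suppressed. Record calcium under both drugs using your sequencing doses and timing. After removing baseline and no-Yoda1 signals, calculate each loss as 1 − (drug area / vehicle area). Rank highest the genes that both drugs reduce, provided GI254023X spares calcium. Set aside those modestly lowered by DAPT alone.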